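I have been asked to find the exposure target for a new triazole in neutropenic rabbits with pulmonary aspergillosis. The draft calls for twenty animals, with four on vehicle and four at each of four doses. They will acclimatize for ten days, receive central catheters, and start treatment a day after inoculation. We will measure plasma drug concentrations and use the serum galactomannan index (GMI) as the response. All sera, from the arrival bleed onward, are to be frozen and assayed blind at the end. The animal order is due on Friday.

The arrival sera cannot wait in the freezer. Some uninfected rabbits have a persistently high GMI, and in my data they would look like treatment failures and tend to inflate the target. Subtracting baseline is unreliable because high background hides change, especially near assay saturation. Dropping them later could halve a group. I need those results while I can still replace animals.

First I will arrange reserves. Enrolling N when a fraction p fail means screening N/(1 − p) on average, so about thirty if a third fail, and a few more for assurance. Evidence on prevalence is thin and screening is untested, so my first batch will set p before I buy many extras.

I will assay before catheter surgery, prespecifying a cutoff that starts from 0.5 and is checked against our uninfected animals. Positives get a fresh bleed, and persistent ones are replaced. Within a day before inoculation I will test again, and I will randomize only after reading the results. Any positives will prompt tests of feed, bedding, fluids, and antibiotics.

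Samples taken before the first dose, every one to two days afterward, and at euthanasia can be batched blind. Rabbits that first turn positive after inoculation stay in. If a baseline-positive animal gets dosed, I will exclude its GMI blind to treatment, keep its drug concentrations, and report exclusions by group.

A linked pharmacokinetic-pharmacodynamic model will give each animal's exposure X, final GMI, and area under the GMI curve. For both responses I will fit E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, half-maximal exposure X50, and slope H. I will need dose fractionation to choose the exposure measure, and a licensed drug at human exposures to benchmark the target.

Finally, I will confirm that controls start low and rise, check baselines and lungs behind any flat, high profile, and refit with excluded animals restored to show their influence.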